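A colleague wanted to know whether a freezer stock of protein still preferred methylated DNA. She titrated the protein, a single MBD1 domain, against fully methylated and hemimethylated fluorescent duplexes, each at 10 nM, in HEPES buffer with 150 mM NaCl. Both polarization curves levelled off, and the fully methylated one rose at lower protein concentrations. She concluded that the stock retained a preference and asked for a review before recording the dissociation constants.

Her reading is sound. This buffer causes trouble for GST fusions carrying three tandem MBD1 domains, probably because the extra domains strengthen nonspecific electrostatic binding. Without competitor DNA, those fusions show essentially no preference at 150 mM NaCl and call for about 400 mM with 1.5 µM protein. She used a single domain, which already discriminates somewhat at 150 mM, and her curves separate. She should keep her buffer, fit both constants and report their ratio. Salt effects are mixed across laboratories, so she should recheck both probes if she changes constructs.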